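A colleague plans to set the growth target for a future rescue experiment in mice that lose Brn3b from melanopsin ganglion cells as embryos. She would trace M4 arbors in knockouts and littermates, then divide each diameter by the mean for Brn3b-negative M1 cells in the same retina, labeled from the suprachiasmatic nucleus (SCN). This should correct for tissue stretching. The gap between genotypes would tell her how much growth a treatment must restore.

This plan will set the target too low, because the reference cells shrink as well. SCN-projecting M1 cells are called negative because they survive Brn3b-driven ablation, yet embryonic Brn3b deletion reduces both their somas and their arbors. Dividing one shrunken arbor by another cancels some or all of the deficit. If both subtypes lost the same fraction of their diameter, an untreated knockout would already appear fully rescued.

The ratio would also misrank treatments. One that restored only M4 cells would score higher than one that restored both subtypes.

She should keep the SCN labeling and treat those M1 cells as a second outcome. To limit stretching artifacts, she should fix and mount both genotypes together under identical conditions. She should then count each population, trace cells at matched eccentricities in matched quadrants, and average the absolute diameters within each mouse.

For each subtype separately, the growth to be restored is the littermate mean minus the knockout mean, in micrometers. Those two differences should be her rescue targets.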